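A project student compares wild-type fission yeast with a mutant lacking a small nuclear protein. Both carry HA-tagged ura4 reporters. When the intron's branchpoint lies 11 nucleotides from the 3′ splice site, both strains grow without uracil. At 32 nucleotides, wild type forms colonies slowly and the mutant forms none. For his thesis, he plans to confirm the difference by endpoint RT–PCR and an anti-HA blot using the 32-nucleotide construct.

**Wild type itself grows slowly at 32 nucleotides. Why does that matter?**

It suggests that wild type makes barely enough spliced product. Growth requires less product than gels or blots do, so both strains may show mostly unspliced RNA and almost no full-length protein, concealing a real defect.

**How should he choose a construct?**

He should add intermediate spacings, such as 16 and 21, avoiding new acceptor sites. He should test all four in both strains by RT–PCR, immunoblot, uracil selection and 5-fluoroorotic acid counterselection. Plates need a weak reporter that only wild type grows with. Molecular assays need a clear wild-type signal that falls in the mutant, even if both strains grow. Measured output decides this, because spacing alone is unreliable.

**What if both strains lack spliced product?**

If the efficient 11-nucleotide control gives clear bands, the comparison is below the detection limit, and does not establish equal splicing. He should use a stronger reporter. If he must keep the weak one, he should use validated exon-junction qPCR, normalized to another transcript from the plasmid.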